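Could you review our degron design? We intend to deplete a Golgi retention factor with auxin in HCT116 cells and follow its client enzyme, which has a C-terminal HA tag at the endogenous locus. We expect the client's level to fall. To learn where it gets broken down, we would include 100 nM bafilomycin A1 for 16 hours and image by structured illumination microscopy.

Sharper images won't help if the drug changes where the client sits. After lengthy bafilomycin treatment, a protein normally bound for lysosomes can appear in the Golgi. Whether this extends beyond GNPTαβ, stained without quantification in one knockout line, is unsettled.

1. Blot HA with and without auxin, using no inhibitors and long exposures. Small bands enriched after depletion probably reflect digestion, at a site still to be determined.
2. Split both conditions into an inhibitor-free arm and an arm given E64d, leupeptin and pepstatin A for 24 hours.
3. Isolate lysosomes magnetically from all four, after 24 hours of dextran-coated magnetite loading and a 24-hour chase. Blot for intact client and fragments.
4. Stain both arms beside your bafilomycin sample, with Golgi and lysosomal markers and a client-knockout control.

Is this certain to catch delivery? No. Digestion can erase the signal in uninhibited lysosomes, and even the inhibitors reveal a given protein in some cell lines but not others.

Accept delivery if depletion produces lysosomal staining under protease inhibitors, or extra client or fragments in either lysosome preparation. Otherwise, leave the route open.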